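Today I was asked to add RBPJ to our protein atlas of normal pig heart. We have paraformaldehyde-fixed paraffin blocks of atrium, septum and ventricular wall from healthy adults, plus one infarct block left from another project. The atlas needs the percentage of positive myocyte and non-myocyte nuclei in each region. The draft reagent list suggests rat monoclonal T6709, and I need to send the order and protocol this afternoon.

I must put a total-RBPJ antibody on that order, and my candidate is rabbit monoclonal D10A4 from Cell Signaling. An atlas asks where the protein is. In mouse heart, T6709 instead mirrors Notch activity and shows next to nothing at rest, even though RBPJ is there. If pig behaves similarly, I could label whole healthy regions negative, and I could not count on amplification to rescue them.

I am extrapolating from qualitative mouse evidence on which labs do not all agree. I will ask the supplier about pig reactivity, then try both clones on consecutive healthy and infarcted sections. I will also request control and Rbpj knockout mouse heart as a reference, remembering that it cannot prove specificity in pig.

On the first day, I will dewax, retrieve with heat at pH 9 and block in 5% BSA. D10A4 goes on at 1:300 overnight at 4°C, together with mouse anti-α-actinin. Using a mouse marker keeps the two primaries distinguishable.

On the second day, I will wash and add secondaries for an hour at room temperature, followed by wheat germ agglutinin for cell borders and DAPI for nuclei. If I need amplification, I will test dilutions out toward 1:2,000. A slide without primary will show me the background.

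I want clearly stained nuclei with just a little cytoplasmic signal, under conditions that also separate the mouse genotypes. If healthy pig is blank, I will verify the clone and its species reactivity before touching detection or recording an absence.

Once that works, I will divide positive nuclei by all nuclei scored, separately for each cell class and region. Any T6709 images will be labeled as a possible readout of Notch activation and shown beside the matching total stain, so nobody reads a bright infarct as increased expression.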